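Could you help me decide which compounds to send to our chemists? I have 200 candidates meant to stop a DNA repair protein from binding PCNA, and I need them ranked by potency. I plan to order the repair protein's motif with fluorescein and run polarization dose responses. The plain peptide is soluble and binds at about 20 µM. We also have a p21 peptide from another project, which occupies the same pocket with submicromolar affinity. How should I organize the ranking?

Your ranking depends on the tracer, so put the dye on p21. The repair peptide would need so much PCNA that your best compounds would look weaker and bunch together, and labeling might make it insoluble. Check that labeled p21 stays dissolved, measure its Kd, and use enough PCNA to bind half of it. Keep the repair peptide unlabeled and titrate it to about 400 µM as your positive control, requiring polarization to fall toward the free-tracer value. Then rank compounds by full competitive fits, and confirm the leaders by pull-down with the repair protein.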